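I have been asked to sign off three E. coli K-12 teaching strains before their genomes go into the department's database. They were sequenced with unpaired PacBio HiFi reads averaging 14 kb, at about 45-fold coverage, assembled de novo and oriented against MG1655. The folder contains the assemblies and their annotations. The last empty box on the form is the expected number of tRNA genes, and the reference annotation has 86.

Do I need to discount the reference figure? I would if the reads were unpaired and a few hundred bases long, because whole tandem arrays and most rRNA operon tRNAs then drop out, taking about half the total. These reads average 14 kb, which comfortably spans both the arrays and an operon of about 5 kb. I will therefore enter approximately 86, run the same predictor on MG1655 to confirm the baseline, and compare the counts directly. Any substantial shortfall will need investigating.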